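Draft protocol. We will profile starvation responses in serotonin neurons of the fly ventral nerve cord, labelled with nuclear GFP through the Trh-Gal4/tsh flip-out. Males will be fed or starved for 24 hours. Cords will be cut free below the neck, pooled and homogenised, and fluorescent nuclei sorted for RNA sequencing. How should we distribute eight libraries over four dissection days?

Comments. A marker rule decides what is collected, which misleads when other populations carrying the marker enter the sample. In intact flies, this intersection can reach a few lateral subesophageal and posterior lateral protocerebral brain neurons. The former lie where sugar-responsive cells do, so longer sips on activation must be credited to all three groups.

Those neurons have their nuclei in the head, however, and only cords enter this homogeniser. They cannot contribute sorted nuclei, so an ordinary blocked design will do.

1. Prepare one fed and one starved pool daily, from an independent cross each day.
2. Dissect at the same hour, alternating which goes first.
3. Prepare all eight libraries together, and include day in the analysis.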